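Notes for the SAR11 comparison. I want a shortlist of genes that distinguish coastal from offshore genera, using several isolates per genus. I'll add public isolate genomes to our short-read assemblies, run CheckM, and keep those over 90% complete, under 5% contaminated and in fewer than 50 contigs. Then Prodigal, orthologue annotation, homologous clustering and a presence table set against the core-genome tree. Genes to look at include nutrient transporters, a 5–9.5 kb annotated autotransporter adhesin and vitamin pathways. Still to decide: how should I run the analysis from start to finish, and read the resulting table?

A gene has to survive assembly, calling and clustering to reach your table, so I would follow it in that order. At assembly, the adhesin is the obvious worry because it may contain repeats. However, repeats usually collapse or break a contig, altering the gene's length or leaving fragments. They are very unlikely to invent a 5–9.5 kb open reading frame with coherent autotransporter domains, let alone in several isolates. Its presence should be trustworthy even if its exact length is less certain.

At the quality filter, a genome can pass while missing some genes. But SAR11 genomes are small and generally assemble well from cultures. Even at a pessimistic 10% random loss, a gene would be missed in three isolates only about once in a thousand cases. Repeat-related breaks can recur, but normally leave recognisable pieces at contig ends.

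Prodigal may then call those pieces as partial genes, and clustering may split divergent homologues into separate families. Either can produce a false zero, but a direct search of the shortlisted genes resolves this cheaply. Keep unannotated clusters so that they aren't lost at the last step.

Your plan is sound as it stands. Apply the same filters to all genomes, recall and annotate their genes with identical settings, cluster the proteins, and build the tree from single-copy core genes. Summarise each family's frequency by genus, and shortlist those found in most isolates of one habitat's genera and few or none of the other's. Confirm key absences by translated searches of the assemblies, and assess transporters and vitamin pathways as complete systems. Read consistent patterns, including the adhesin's, as real differences in gene content. Those recurring in separate coastal or offshore branches are your strongest habitat candidates, while those confined to one clade may simply reflect ancestry.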